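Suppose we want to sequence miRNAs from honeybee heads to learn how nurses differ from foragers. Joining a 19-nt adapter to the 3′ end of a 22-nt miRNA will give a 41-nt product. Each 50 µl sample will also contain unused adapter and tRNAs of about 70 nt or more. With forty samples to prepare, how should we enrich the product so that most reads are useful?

Select the ligated RNA with two rounds of SPRI beads, holding PEG at 7.5% and changing the isopropanol. Ordinary bead conditions cannot resolve fragments below 100 nt, and forty gel extractions would be slow.

The procedure follows from how recovery arises. At fixed PEG, the captured fraction of a strand climbs steeply with isopropanol, and the climb comes later for shorter strands. For single-stranded DNA, its midpoint is near 39% at 58 nt and 48% at 37 nt. Strands around 20 nt mostly escape even at 54.5%. A concentration between two midpoints therefore puts most of the longer strand on the beads and leaves most of the shorter in solution. Our product is the middle of three sizes, so it needs two cuts.

Now derive the volumes. Let T be the final volume and f the isopropanol fraction. A bead suspension containing 20% PEG must make up 7.5/20, or 0.375, of T. The sample fills what the suspension and alcohol leave, so T = 50 µl/(0.625 − f).

1. For a first cut at 41%, mix the sample with 87 µl of suspension and 95 µl of pure isopropanol.
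2. Allow binding, apply the magnet and keep the supernatant.
3. Reach 54.5% by adding 147 µl of fresh suspension and 246 µl of isopropanol.
4. Collect, wash and elute these beads.
5. Confirm by electrophoresis that the product remains and the long material has shrunk.

Bead selection works for small RNA libraries and leaves minimal tRNA, but the DNA midpoints are only a guide for RNA. Before using bee samples, run product-sized and unwanted RNAs separately in your ligation buffer at 38%, 41% and 44%, measuring input and eluate by fluorometry. Raise the first cut if long RNA escapes, and lower it if product binds. Once the balance is good enough for the next ligation, process all forty that way.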